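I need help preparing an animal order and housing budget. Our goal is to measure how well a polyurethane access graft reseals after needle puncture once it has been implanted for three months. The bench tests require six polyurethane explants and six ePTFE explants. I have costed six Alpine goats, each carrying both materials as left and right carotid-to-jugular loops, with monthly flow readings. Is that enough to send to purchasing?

Budget for at least twelve goats, each with one randomized loop and an untouched opposite jugular, plus spares for graft failure. With two loops of either material, both jugulars can stenose by roughly week four, and brain edema may cost you the goat and both three-month explants. If bilateral surgery is unavoidable, provisionally allow for losing a third: 6/(1 − 1/3) gives nine goats. Findings are sparse and inconsistent, so check that allowance in a small first cohort. Fund weekly imaging of both veins, with prompt veterinary review whenever both narrow.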